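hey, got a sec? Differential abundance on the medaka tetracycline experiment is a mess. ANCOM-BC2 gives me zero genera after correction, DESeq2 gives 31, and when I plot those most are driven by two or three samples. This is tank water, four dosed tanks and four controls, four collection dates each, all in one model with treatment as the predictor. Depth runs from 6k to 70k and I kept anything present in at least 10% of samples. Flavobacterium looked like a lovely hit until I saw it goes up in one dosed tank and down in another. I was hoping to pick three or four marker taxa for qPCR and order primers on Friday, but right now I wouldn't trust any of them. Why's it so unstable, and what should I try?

The likeliest problem is that your model treats 32 samples as independent when you have eight tanks, so one tank's bloom can pass for a treatment effect. Ignoring date also dilutes short-lived responses, especially if one collection was before dosing or after washout. With low doses and regular water exchange, the shift in water can take a couple of weeks to show and fade within a week of stopping, so some of your dosed samples may resemble controls. DESeq2 adds false hits because it is sensitive to spikes in sparse genera, and your filter admits those seen in just four samples. ANCOM-BC2 is conservative at this size, so its zero doesn't rule out an effect.

The quickest check is to plot the 31 genera as log relative abundance over time, with one line per tank and the dosing period marked. A single stray line means a tank effect, while all four dosed lines moving together suggests a real response. If detections mainly follow depth, check whether depth differs by treatment.

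Then keep genera with about 10 reads or more in at least a quarter of samples, and fit treatment, date, their interaction and a random tank intercept in LinDA or MaAsLin2. Handle any pre-dose date as a baseline, and make the last exposure date your main contrast. Cross-check by averaging centred log-ratio values over the exposure dates within each tank and comparing four against four. Rank by effect size and consistency, since little may survive correction.

For Friday, shortlist genera above roughly 0.5% in one group that shift at least fourfold, agree in direction across dosed tanks, and stay near the top when you drop each tank in turn. Flavobacterium fails that test, though look at its ASVs, since different strains may be responding differently. Check that each candidate's ASVs are distinct enough for specific primers, and treat them as provisional until tested in new tanks.

If nothing passes, order published assays for total 16S and a few resistance genes, such as tet(A), tet(G) and tet(M), and try them on your existing DNA. They have a more direct link to tetracycline, and total 16S is worth ordering anyway, because a genus can rise in proportion simply because others have declined.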